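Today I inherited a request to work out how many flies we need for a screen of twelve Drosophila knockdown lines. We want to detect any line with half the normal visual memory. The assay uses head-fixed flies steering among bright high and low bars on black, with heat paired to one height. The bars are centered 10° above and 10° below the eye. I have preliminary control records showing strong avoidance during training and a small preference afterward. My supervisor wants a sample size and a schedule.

A power calculation from these controls could commit us to chasing half of almost nothing. Our bars average 0° elevation, and on black that placement can give little memory even when discrimination and heat avoidance look normal. I need to fix the geometry before estimating the effect.

I will move the centers to 0° and +20°, keeping their separation while raising their average to +10°. Using height = R × tan(elevation), with R the arena radius, they belong at eye height and 0.364R above it. I will also level each head under a scaled eyepiece, with the clamp oriented as in the rig, because upward pitch lowers frontal retinal elevation.

Our best position may differ, so separate control groups will try average elevations from −20° to +30° in 10° steps. I will compare their heat-off indices, (safe time − punished time)/total time, by Kruskal-Wallis test and confirm the best position in fresh flies.

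Half of that fresh group's mean becomes the difference to detect, and its standard deviation goes into the power calculation, allowing for twelve comparisons. The schedule waits until then.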